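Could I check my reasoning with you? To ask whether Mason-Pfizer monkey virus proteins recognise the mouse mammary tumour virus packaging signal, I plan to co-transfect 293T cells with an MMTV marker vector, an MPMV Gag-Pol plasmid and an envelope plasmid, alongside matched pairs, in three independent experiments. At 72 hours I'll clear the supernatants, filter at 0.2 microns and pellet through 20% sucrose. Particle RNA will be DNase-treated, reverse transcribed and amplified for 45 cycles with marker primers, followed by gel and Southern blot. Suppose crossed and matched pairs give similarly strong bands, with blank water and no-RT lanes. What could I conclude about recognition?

I'll start with what this assay was built for. Long endpoint RT-PCR followed by a Southern blot suits scarce targets in material where a negative sample contains essentially none. To read it as recognition, I need unrecognised RNA to be absent from the pellet, or band strength to track its amount. Does material from transfected 293T cells meet either condition?

The first looks doubtful. Retroviral Gag assembles on RNA and takes up cellular transcripts when no preferred genome is available, and your marker RNA will be abundant. These cells also shed RNA-containing vesicles, some of which pass a 0.2 micron filter and pellet through 20% sucrose. The blank water and no-RT lanes argue against reagent contamination and plasmid carryover, but both of these background sources contain real RNA.

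Would that background be large enough to matter? Specific packaging might exceed it by roughly ten- to a hundredfold, so a quantitative assay could separate them. But a hundredfold difference is only about seven PCR cycles. With 45 cycles, even a few hundred starting copies can approach plateau, and I'd expect background here to exceed that. Specific and incidental packaging would then give similarly strong bands. The Southern confirms the product's identity but cannot recover the lost difference, and the matched pairs only show that the assay can give a positive.

So I could conclude that MMTV marker RNA reaches the pelleted fraction, but not that MPMV proteins recognise its signal, still less that they do so equally well. Recognition remains possible. To test it, I'd compare the intact vector with a packaging-signal deletion and a similarly expressed nonviral RNA, and include a transfection without Gag-Pol. I'd use RT-qPCR, normalising pellet RNA to cytoplasmic vector RNA and particle yield. Clear Gag-dependent enrichment that disappears when the signal is deleted would support recognition.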